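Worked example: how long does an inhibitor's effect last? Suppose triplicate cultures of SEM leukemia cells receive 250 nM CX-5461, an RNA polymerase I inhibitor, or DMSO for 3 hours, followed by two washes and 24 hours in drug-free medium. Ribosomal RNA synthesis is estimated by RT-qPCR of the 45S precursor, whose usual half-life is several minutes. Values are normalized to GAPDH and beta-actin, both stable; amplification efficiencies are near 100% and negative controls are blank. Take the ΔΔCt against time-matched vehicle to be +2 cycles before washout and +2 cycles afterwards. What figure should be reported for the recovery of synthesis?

With efficiencies near 100%, a ΔΔCt of +2 means 2⁻², or 25% of the vehicle level. Because 45S normally turns over within minutes, its abundance tracks ongoing synthesis.

Could the drug also slow processing and let the precursor accumulate? That would raise the signal and mimic recovery, but here the signal has not risen. To conceal a real recovery, processing would have to speed up after washout by just enough to cancel it, which is unlikely.

Synthesis is therefore about 75% inhibited at both times, and the fraction of lost activity regained is (25 − 25)/(100 − 25). **Report 0% recovery at 24 hours after washout, with synthesis still about 25% of control.**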